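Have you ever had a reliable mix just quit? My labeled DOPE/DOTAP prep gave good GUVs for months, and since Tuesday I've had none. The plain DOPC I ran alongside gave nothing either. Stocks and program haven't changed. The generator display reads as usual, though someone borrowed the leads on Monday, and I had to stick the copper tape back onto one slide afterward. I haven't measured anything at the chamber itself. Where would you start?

I'd start with the leads and the retaped contact. DOPC failing too points to the setup, and the display won't reveal a broken circuit. With the generator running, measure AC voltage directly across the two ITO faces. A sine wave of 1 V peak to peak should read about 0.35 V RMS, though some multimeters are unreliable at 10 Hz.

- If it's low or absent, disconnect and check each lead's continuity while flexing it, then tape to ITO. Replace faulty leads or use fresh conductive-adhesive tape, and check that the tapes aren't shorting.
- If you can't get continuity across a slide, it may be flipped or worn.
- If the voltage is right, try new slides and fresh sucrose.

Confirm with DOPC before spending more labeled mix.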